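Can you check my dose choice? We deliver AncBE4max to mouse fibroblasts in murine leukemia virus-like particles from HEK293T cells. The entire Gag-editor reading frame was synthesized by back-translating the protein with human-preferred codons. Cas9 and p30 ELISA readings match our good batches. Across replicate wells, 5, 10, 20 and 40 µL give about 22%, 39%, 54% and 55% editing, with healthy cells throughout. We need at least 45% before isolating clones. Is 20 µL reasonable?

Curves like yours arise as more particles deliver more editor, until uptake or editing saturates. A plateau can understate an editor when its fusion retains native viral Gag codons, which can restrict production in human cells and leave particles underloaded. Your whole reading frame, including Gag, already uses human codons, so that cause is absent and there is nothing to recode.

Choose the dose in the ordinary way. Use 20 µL, since it clears your requirement and doubling it adds almost nothing. Isolate and genotype your clones, and report the efficiency for this formulation and dose.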